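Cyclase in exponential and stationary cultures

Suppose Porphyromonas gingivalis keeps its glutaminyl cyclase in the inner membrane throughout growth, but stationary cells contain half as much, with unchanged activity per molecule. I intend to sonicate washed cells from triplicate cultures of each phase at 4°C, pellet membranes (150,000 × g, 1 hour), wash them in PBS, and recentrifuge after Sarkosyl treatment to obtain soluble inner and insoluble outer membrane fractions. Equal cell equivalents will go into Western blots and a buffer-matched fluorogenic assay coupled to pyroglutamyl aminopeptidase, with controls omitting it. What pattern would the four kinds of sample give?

Sonication leaves an anchored cyclase on membrane fragments, which should pellet at 150,000 × g and survive the PBS wash. Sarkosyl then transfers it to the supernatant. Some is lost along the way, but similar proportional losses preserve the ratio between phases, and loading equal cell equivalents preserves its per-cell meaning.

Sarkosyl separation is imperfect, so incompletely extracted fragments or unbroken cells could leave cyclase in the outer membrane pellet. Reversing the apparent location would require most of the enzyme to resist extraction, whereas a faint residual band is much more likely. Erasing the phase difference would require twice the recovery from stationary cells, which nothing here suggests.

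In the assay, cyclase forms the pyroglutamyl substrate and the aminopeptidase releases its fluorophore. Endogenous peptidases could bypass this route, but the controls omitting the coupling enzyme measure that background for subtraction. Detergent could also affect either enzyme, but buffer matching makes that effect common to all samples. With the coupling enzyme in excess, steady rates should track cyclase amount.

The exponential inner membrane fraction should therefore give the strongest band and highest corrected rate. The stationary inner membrane fraction should give a band at the same position with about half the intensity and half the rate, leaving activity per unit of band signal unchanged. Both outer membrane fractions should show little or no band or cyclase activity, and controls lacking aminopeptidase should stay near background.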